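A hasty reader credits every extra fluorescent spot to autophagy, the cell's recycling system, when a drug blocks the spots' breakdown. Yet prolonged treatment shifts counts even in mutants that cannot recycle, possibly through other disturbed processes. A drug-minus-control difference can include anything that the drug touches.

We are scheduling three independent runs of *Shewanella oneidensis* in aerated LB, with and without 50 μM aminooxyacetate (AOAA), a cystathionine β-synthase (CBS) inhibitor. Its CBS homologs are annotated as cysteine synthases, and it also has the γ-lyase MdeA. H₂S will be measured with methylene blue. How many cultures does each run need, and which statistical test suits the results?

Both choices depend on what a subtraction means, and when a drug reaches an unintended process, even the sign can change.

- The spot count corresponds to net H₂S, which is production minus consumption.
- The other disturbed processes correspond to cysteine synthesis, which consumes sulfide and uses AOAA's target cofactor.
- The recycling mutant corresponds loosely to a cysK mutant, although this lacks the suspected unintended target.

A one-sided test for a decrease would miss the real effect. Here, even in rich medium, AOAA and cysK deletion both increase H₂S, the drug probably by blocking consumption by CysK. Schedule six cultures per run: wild type, deletion and complemented strain, each treated and untreated. Normalize to density, use two-sided tests, and test whether the drug's effect shrinks in the mutant, as it should if CysK is responsible.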